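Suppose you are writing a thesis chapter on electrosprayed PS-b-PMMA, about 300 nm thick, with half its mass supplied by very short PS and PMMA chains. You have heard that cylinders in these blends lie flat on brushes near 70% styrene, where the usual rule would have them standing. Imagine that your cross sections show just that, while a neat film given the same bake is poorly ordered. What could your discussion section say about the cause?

Write that the neat copolymer rule predicts the wrong orientation here, and that blending is a possible cause. Your poorly ordered control cannot reveal which orientation it prefers.

To say more, match neat and blended films in brush, thickness and coating, and anneal them together until the neat one orders, probably hotter and longer. Image their tops and cleaved edges. Upright neat cylinders beside flat blend cylinders implicate blending for that anneal. Two flat films implicate your surfaces or process. If the neat interior stays random, report the orientation and leave the cause open.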